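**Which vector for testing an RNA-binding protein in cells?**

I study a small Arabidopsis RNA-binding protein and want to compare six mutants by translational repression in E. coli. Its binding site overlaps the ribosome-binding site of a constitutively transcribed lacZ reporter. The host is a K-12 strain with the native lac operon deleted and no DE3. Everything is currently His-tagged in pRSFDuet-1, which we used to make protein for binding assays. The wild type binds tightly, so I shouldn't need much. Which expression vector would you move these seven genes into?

Possibly none. Your vector is a high-copy T7lac plasmid with its own lacI, and plasmids of that sort can give low but adjustable expression in strains with no T7 RNA polymerase. People tend to expect either nothing or a constant trickle, but output can climb with IPTG and surpass the few hundred copies per cell typical of a scarce bacterial regulator. That may be plenty for you, and checking is quicker than making seven clones.

**Start with a titration.** Transform your reporter host with the plasmids as they are. Set up cultures at 0, 3, 5, 10 and 15 µM IPTG, with two more at 100 µM and 1 mM. Those first values really are micromolar, and your working dose could well be among them.

**Look at the protein directly.** Stop all cultures at the same OD600, for instance 0.6, and run an anti-His western normalized to total protein. Include every mutant. Good yields in BL21(DE3) do not guarantee a band here, especially if you altered the beginning of the gene.

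**Give each construct its own dose.** Use the western to find concentrations at which the seven proteins are equally abundant. Without that, weak repression could mean either weak binding or too little protein. If some never reach the common level, restrict comparisons to those with similar bands.

**Then measure β-galactosidase.** Pair every concentration you use with empty pRSFDuet-1 at that concentration. This checks whether IPTG alone shifts the signal and gives you an unrepressed baseline, which uninduced cultures may not, as they can already contain protein.

This approach has a small evidence base, and I can't promise that it extends to a plant protein or your strain. If the western is blank or flat across doses, switch to a promoter that E. coli polymerase recognizes, such as tac. If you need expression completely off, choose a tightly regulated low-copy vector or a chromosomal insertion.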